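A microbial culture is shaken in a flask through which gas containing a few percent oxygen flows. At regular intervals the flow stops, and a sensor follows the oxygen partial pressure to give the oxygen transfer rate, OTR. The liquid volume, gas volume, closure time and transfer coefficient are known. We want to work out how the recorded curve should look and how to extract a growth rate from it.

Begin with OTR = kLa × (C* − C), where kLa is the transfer coefficient, C is dissolved oxygen and C* is its saturation value. If C* were fixed, exponential demand would push C nearly to zero, and OTR would stop abruptly at kLa × C*. This describes air well.

However, C* is proportional to the headspace oxygen pressure p. A gas volume Vg holds pVg/(RT) moles of oxygen, while a liquid volume VL takes up OTR × VL × t during a closure of length t. Dividing gives the fraction lost:

f = OTR × VL × t × RT / (p × Vg).

At equal uptake, f is seven times larger with 3% oxygen than with air. Between closures, outgoing gas is poorer than incoming gas by the amount consumed, so p also sinks as respiration rises.

The ceiling thus falls while demand climbs. Expect a shoulder lasting hours, and fit growth only where ln(OTR) is linear in time, since shoulder points lower the slope.

This argument does not prove that depletion causes the rounding, and cellular oxygen affinity may contribute. Check the raw trace even when f is small.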